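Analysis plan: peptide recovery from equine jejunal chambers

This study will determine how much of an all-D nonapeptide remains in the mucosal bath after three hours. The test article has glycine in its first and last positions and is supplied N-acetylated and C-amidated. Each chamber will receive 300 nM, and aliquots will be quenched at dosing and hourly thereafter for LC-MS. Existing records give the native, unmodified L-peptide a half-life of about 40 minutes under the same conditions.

We will use routine calibration bracketing the dose and report recovery as 100 times each concentration divided by its time-zero value. Terminal glycines undermine all-D stability when they are unblocked, because these achiral residues remain accessible to mucosal peptidases. That would justify planning around only twice the L half-life. Here both glycines are capped, so we will not apply that factor and will plan for largely intact peptide. Because experience across laboratories is mixed, we will check the first chamber's hourly samples for loss before processing the remainder.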